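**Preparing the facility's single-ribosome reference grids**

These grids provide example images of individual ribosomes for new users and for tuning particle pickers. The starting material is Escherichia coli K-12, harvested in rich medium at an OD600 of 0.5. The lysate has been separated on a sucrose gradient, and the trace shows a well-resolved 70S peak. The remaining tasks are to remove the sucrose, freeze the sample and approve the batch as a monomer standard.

Use the 70S peak as the monomer standard in the normal way. Such fractions can yield abundant dimers in species with long-form hibernation promoting factor (HPF), probably because a bound HPF dimer recruits another ribosome after fractionation. E. coli has no long HPF. It pairs ribosomes through ribosome modulation factor and short HPF, mainly when growth stops, so that concern does not apply.

1. Collect the center of the peak, because its edges overlap with 50S subunits and heavier material.
2. Dialyze in cold buffer containing about 10 mM magnesium. This removes sucrose, which lowers contrast, while keeping the subunits associated.
3. Measure absorbance at 260 nm and freeze a short dilution series, since particle density varies between grids.
4. Choose thin ice with well-spaced particles, because overlap confuses pickers. Treat occasional touching ribosomes as chance neighbors.
5. Autopick single particles and run 2D classification to reveal debris or dissociated subunits.
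6. Approve the batch when intact 70S classes dominate in varied views, as users need representative examples.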